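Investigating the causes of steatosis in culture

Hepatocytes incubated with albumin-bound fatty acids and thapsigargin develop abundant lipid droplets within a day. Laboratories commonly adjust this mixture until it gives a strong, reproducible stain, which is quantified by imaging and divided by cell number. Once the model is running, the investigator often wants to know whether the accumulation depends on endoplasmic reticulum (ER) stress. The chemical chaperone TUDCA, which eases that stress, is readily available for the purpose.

The most consequential choice is the amount of palmitate. A chaperone that lowers lipid at 0–50 µM palmitate may do nothing detectable at 200 µM, so testing only the strongest mixture invites a false negative. At heavy loads, fatty acids alone can supply more than half of the signal. This explains only part of the lost rescue. The combined stress may also overwhelm the chaperone, but that idea is untested.

1. Prepare media with 0, 50, 100 and 200 µM palmitate, all containing 25 µM oleate. Without oleate, thapsigargin alone yields little lipid to rescue.
2. Use each medium with and without 1 µM thapsigargin, and run both versions with and without 500 µM TUDCA added beforehand. Carrier, TUDCA-only and thapsigargin-only controls bring the total to 19 groups, or 57 wells in triplicate.
3. Harvest parallel wells at about 4 hours for CHOP and spliced XBP1, which can fade later. If TUDCA fails to lower them, a negative lipid result is uninformative.
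4. At 18 hours, verify that nuclear counts are stable. Record lipid per cell for fatty acids alone (F), with thapsigargin (S), and with thapsigargin and TUDCA (R). Note whether TUDCA also lowers lipid without the stressor.
5. At every load, calculate the stressor's share as (S − F)/S and the rescued fraction of that share as (S − R)/(S − F). Distrust the second ratio when S and F are close.
6. Treat 0 and 50 µM as the primary comparisons initially. Identify the lowest load at which S clearly exceeds F, and confirm rescue there in independent experiments.

Rescue seen only at light loads supports a role for ER stress under those conditions, although TUDCA has other effects. The concentration thresholds have a narrow evidence base and should be re-established whenever the cells or the albumin ratio change.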